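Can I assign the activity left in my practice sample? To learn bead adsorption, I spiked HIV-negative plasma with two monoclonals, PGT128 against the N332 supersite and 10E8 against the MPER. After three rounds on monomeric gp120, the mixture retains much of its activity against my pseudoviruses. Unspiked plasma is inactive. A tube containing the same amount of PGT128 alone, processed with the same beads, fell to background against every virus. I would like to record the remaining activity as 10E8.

Yes, record it as 10E8. Surviving activity is ambiguous when a plasma contains unknown antibodies, because some N332-dependent responses are poorly removed by monomers. With such a donor, you would test single and double glycan knockouts in several backgrounds whatever the beads showed, and compare the two assays yourself, since labs differ on how often they disagree. Here, your only N332 antibody is PGT128, and its separate tube shows that these beads remove its activity. The ordinary interpretation holds, and you need no knockouts for this exercise.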